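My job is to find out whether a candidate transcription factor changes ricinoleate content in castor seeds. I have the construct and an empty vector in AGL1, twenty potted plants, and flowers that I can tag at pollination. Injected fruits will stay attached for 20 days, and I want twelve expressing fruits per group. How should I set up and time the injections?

I have to damage something that is still developing, and then keep it alive. Going in before the process of interest begins is attractive, but the youngest tissue may be least able to recover, possibly because its cells are still dividing.

For me, that would mean injecting ahead of oil accumulation and ending up with no oil to compare. Castor seeds injected at 20–30 days almost all abort before a 20-day harvest. By 50 days they survive better, but have little synthesis left.

So I'll inject at about 40 days, when synthesis is fastest, after opening spare fruits to confirm oily endosperm that isn't drying. I'll use an optical density of 0.2, a second hole for pressure, and about 300 µL. I should still lose 50–60%. Twelve divided by 0.4 is 30 fruits per group, or 40 if only three quarters express.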